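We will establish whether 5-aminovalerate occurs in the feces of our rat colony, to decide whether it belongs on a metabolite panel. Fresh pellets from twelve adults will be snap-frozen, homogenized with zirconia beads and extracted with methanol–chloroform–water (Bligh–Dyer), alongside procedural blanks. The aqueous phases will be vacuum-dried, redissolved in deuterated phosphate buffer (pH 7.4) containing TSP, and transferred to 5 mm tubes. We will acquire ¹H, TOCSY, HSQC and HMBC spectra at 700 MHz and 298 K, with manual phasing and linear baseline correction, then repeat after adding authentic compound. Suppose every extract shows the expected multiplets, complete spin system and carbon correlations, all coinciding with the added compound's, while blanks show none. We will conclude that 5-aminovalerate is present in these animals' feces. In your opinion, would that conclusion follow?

Could something other than fecal 5-aminovalerate produce all of those observations? My first candidate is a similar metabolite. Lysine, cadaverine and putrescine have signals near its aminomethylene resonance at roughly 3.0 ppm, while GABA and short-chain fatty acids crowd the region around 2.2 ppm. A proton spectrum alone could therefore mislead. Here, however, TOCSY connects the four methylenes, HSQC supplies their carbon shifts, and HMBC links the chain to a carboxyl carbon. A mixture of lookalikes would not recreate that connectivity. Coincidence with authentic compound in the same tube also removes ambiguity from pH and salt effects.

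Next I wonder whether the molecule could be correctly identified but introduced during the work. The procedural blanks cover beads, solvents and tubes, and the standard is added only after the first spectra are recorded. Blanks would not reveal formation from a precursor in the feces, so that deserves separate thought. The lactam, 2-piperidone, can open to 5-aminovalerate, but appreciable chemical hydrolysis needs strong acid or base, usually with heat. Bligh–Dyer extraction, vacuum drying and neutral buffer at 298 K provide no such conditions.

Bacteria could also make it from proline or lysine after defecation. Fresh collection and snap-freezing leave little time for that, and methanol and chloroform largely stop enzyme activity. It seems implausible that brief handling would generate enough for HMBC detection in all twelve samples if the same bacteria had produced none in the gut. Incomplete extraction or TSP binding could distort a concentration, but the claim concerns only presence, and it is limited to the animals sampled.

I think the conclusion would follow, and I am very confident that the remaining risk of misidentification or a preparation artifact is small. The spectra establish the structure, the handling offers no credible route to creating the result, and the compound is an expected product of gut fermentation. I would go ahead as planned and, given those observations, report 5-aminovalerate as present in these animals' feces.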